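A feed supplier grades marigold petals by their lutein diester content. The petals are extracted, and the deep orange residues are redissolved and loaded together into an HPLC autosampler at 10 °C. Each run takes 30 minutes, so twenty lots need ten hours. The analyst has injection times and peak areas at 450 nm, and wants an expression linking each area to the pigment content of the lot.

The needle samples liquid, so area equals k × C × f(t), where k is detector response, C is the prepared concentration, and f(t) is the fraction still dissolved after t hours.

Ordinary calibration assumes f = 1. Very apolar esters, however, can slowly leave a chilled solution, even one containing methyl tert-butyl ether (MTBE). Early on, f is approximately 1 − rt, giving area = kC − kCrt. Late lots therefore look poorer.

Reinjecting one vial fixes C and isolates r. Inject the richest extract hourly for ten hours from loading and regress area on time. The intercept is kC and the slope is −kCr, so drift in percent per hour is 100 × slope / intercept.

To bring r toward zero, hold the tray at 20 °C, and control oxidation with 0.1–0.2% butylated hydroxytoluene during extraction. If drift persists, dilute or add MTBE as peak shape permits.

The related zeaxanthin dipalmitate can lose roughly a tenth of its signal hourly at 10 °C. Crystallization is the likely but unproven cause, and marigold esters need their own test.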